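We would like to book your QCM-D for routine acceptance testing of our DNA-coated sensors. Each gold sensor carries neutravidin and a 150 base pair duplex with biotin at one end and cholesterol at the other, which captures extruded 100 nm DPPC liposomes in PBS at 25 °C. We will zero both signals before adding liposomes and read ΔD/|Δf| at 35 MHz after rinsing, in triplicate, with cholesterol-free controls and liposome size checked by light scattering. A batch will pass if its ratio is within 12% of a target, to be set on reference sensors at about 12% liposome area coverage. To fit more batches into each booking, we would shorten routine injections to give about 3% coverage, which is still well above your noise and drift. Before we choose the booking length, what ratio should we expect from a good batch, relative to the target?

Dividing dissipation by frequency shift cancels the number of liposomes only if each one contributes independently. So I need to decide whether a liposome behaves the same way at 12% coverage as at 3%.

Several possible differences seem unlikely. DPPC is in its gel phase at 25 °C, so I expect little flattening or rupture at either coverage. Zeroing removes the baseline contribution of neutravidin and DNA, your controls cover nonspecific binding, and light scattering checks size. You also have enough signal at 3% that a small denominator should not make the ratio unreliable.

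That leaves the liquid between the particles. At 35 MHz, the shear wave penetrates about 90 nm into water. Your tether is about 50 nm long, so each liposome sits well out in that decaying flow, and much of its signal comes from how it disturbs the liquid. The disturbance extends beyond its surface by a distance comparable to the penetration depth.

For 100 nm spheres, 12% coverage gives a typical center spacing of about 250 nm, leaving gaps of 150 nm, and random placement puts many closer. Their flow disturbances should overlap. At 3%, the spacing is about 500 nm and the gaps about 400 nm, so most are much nearer to being isolated. Neighbors partly shelter one another from the flow, making the layer move more like a continuous film. I expect this to reduce dissipation per liposome more than frequency shift per liposome, so the ratio should fall as coverage rises.

A good batch at 3% should therefore read above your target. I am fairly confident of the direction and much less sure of the size. An excess of a few tens of percent is plausible, though spacing alone cannot supply a correction factor. That could fail good batches while passing defective ones whose ratio would otherwise be low, and triplicates would not remove the bias.

I would book the shorter injections, but set the target at the same 3% coverage. In the first session, run the reference sensors with that loading and the same rinse, then stop routine injections at the matching frequency shift so that you compare like with like.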